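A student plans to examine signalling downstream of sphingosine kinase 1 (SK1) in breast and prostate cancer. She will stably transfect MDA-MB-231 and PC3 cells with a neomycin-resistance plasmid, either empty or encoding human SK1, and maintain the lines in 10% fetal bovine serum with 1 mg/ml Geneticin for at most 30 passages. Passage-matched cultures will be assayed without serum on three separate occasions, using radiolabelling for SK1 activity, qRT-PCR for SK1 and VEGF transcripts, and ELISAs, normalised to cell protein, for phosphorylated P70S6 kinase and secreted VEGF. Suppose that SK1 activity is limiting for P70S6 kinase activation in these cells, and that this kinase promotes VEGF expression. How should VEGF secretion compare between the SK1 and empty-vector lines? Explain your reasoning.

If SK1 activity is limiting, extra enzyme should make more sphingosine-1-phosphate, increase P70S6 kinase phosphorylation and so promote VEGF production. I want to check whether the handling could break that chain or imitate it.

My first concern is selection. Geneticin acts on ribosomes and can stress even resistant cells, while plasmid integration and prolonged passage can favour unusual subpopulations. Either could shift P70S6 kinase signalling or VEGF output. However, the empty-vector cells carry the same resistance enzyme, receive the same drug and are passage matched. To erase the difference, selection would have to affect the two lines unequally, by about as much as SK1 itself does. An odd single clone might do that, but it is unlikely in pooled transfectants or in both cell backgrounds, and the activity assay will reveal any loss of overexpression.

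Next I consider the serum, which supplies sphingosine-1-phosphate and growth factors besides feeding the cells. These could mask SK1's contribution, but the serum-free assay largely removes them. Withdrawal could favour survival of the SK1 cells, yet these lines generally tolerate short starvation, and normalising to cell protein corrects for modest differences in cell mass. The cells also generate their own sphingosine, so the enzyme still has substrate.

I therefore expect the SK1 lines to secrete more VEGF per unit of cell protein than their empty-vector partners in both MDA-MB-231 and PC3. SK1 transcript, SK1 activity, phosphorylated P70S6 kinase and probably VEGF mRNA should rise too, although the size of the increase may differ between backgrounds.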